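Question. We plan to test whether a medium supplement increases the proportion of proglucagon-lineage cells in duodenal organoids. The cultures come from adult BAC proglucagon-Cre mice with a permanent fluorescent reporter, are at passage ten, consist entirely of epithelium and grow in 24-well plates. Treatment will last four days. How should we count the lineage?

Model answer. The obvious readout lets a single label define a population, which overcounts whenever an unrelated cell type shares it. A heart blot for the nerve marker PGP9.5, for instance, mostly measures protein made by muscle. In intact adult intestine, this Cre driver likewise marks hormone-negative mesenchymal cells in villus cores. Sections therefore need GLP-1, vimentin and α-smooth muscle actin staining, and a separate lamina propria score.

That error requires the second population to be in the sample. These cultures are wholly epithelial, so there is no villus stroma to add to the count and no reason to add a mesenchymal panel. Dissociate the organoids and use ordinary flow cytometry, dividing reporter-positive cells by all live single cells. Compare supplement with vehicle across cultures from independent mice.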